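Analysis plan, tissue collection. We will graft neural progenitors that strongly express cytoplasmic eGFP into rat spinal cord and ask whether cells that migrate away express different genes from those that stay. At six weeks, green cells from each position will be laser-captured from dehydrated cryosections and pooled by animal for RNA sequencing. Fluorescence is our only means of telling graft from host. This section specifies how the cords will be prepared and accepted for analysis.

Prepare the cords unfixed, with sucrose, starting with a single pilot rat. Aldehyde fixation would keep the graft visible but generally reduces RNA yield and quality, and plain freezing tends to leave weak fluorescence. Sucrose may help preserve the signal. In mouse cortex treated this way, bright eGFP microglia stay identifiable after dehydration and sections have an RNA integrity number (RIN) above 8. The pilot will establish whether rat grafts behave similarly.

Using RNase-free solutions, we will perfuse with phosphate-buffered saline (PBS) and then 20% sucrose in PBS, scaling up from the mouse volume of 20 ml each. The cord will spend the night refrigerated in 30% sucrose before freezing in −40 °C isopentane. Sections of 8 µm will pass directly from −80 °C through 70%, 95%, 100% and 100% ethanol (one minute each), two xylenes (five minutes each) and at least an hour under vacuum.

Only then will we count cells at 20× and measure RIN. Light fixation will be considered only if cells cannot be seen. Clear cells and a RIN of about 8 or higher will commit the cohort to unfixed collection.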